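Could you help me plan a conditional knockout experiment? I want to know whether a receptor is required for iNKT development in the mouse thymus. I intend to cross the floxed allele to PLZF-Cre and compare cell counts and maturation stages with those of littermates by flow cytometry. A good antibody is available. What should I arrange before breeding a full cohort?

Start with a small pilot that measures the receptor protein at each of stages 0 to 3. Counts alone can mislead, because a driver can be active while the protein is still present. With Il2rb, PLZF-Cre deletion is late and partial, some receptor remains, and thymic iNKT populations are normal, although the germline knockout depletes them severely. Whether your allele behaves similarly is unknown.

Stain conditional mice and Cre-negative littermates together, with a background control. For each stage, calculate the fraction remaining as (conditional − background) / (littermate − background). If your allele has a deletion reporter, follow it by stage and compare deleted with undeleted cells in each animal.

Include Cre-only mice in the main cohort, since a clear defect against proper controls implicates the gene even when deletion is partial.

If nearly all cells lose the receptor before the step you care about, breed the cohort and treat it as a knockout for that step. If receptor lingers, try CD4-Cre with the same staining, or mixed knockout and wild-type marrow chimeras.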